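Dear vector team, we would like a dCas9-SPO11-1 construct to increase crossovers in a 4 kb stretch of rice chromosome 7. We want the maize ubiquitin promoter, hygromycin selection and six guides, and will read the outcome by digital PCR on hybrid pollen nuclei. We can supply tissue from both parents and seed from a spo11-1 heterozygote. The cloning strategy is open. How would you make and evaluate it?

Dear colleagues, your request leaves us to decide what counts as the gene. We would ordinarily take the compact, spliced version, but that assumes the intervening sequence contributes nothing. For some genes it supports expression or allows additional products, and an in-frame clone then falls short.

Rice SPO11-1 may be one of these. Its cDNA fusion can fail to rescue sterility, although neither explanation has been demonstrated. Our default could thus hand you a sequence-perfect plasmid that stimulates nothing, and make your target seem a poor choice.

We propose to amplify SPO11-1 from genomic DNA and retain every intron. Because outcomes elsewhere are mixed, please test it before committing to hybrids. We'll transform callus from your heterozygote's seed with the fusion or dCas9 alone. You should identify homozygous null regenerants, compare seed set, and check anthers for full-length fusion, as cleaved SPO11-1 might also rescue.

Rescue won't guarantee local stimulation, so that needs its own measurement. Grow both parents to flower with the hybrids, mix their pollen, and process it alongside test and wild-type hybrid samples. Expect one to four false recombinants per thousand genotyped nuclei, potentially as many as the real ones, and subtract the measured rate from both hybrids before taking their ratio.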